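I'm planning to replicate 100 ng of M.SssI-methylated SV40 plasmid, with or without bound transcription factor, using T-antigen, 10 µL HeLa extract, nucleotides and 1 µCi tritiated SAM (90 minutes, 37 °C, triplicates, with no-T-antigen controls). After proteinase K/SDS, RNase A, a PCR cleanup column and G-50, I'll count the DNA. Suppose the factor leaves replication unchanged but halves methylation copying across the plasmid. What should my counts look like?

Let's start with where tritium can go. M.SssI has already filled the CpGs on both strands, so the input offers few acceptor sites. Replication creates hemimethylated sites, and DNMT1 in the extract fills them from labelled SAM. With replication unchanged, our T-antigen-dependent counts should track copying efficiency.

Do we have enough signal? Our 100 ng is about 150 pmol of base pairs. If the plasmid has roughly one CpG per 20 base pairs and 5% replicates, we create about 0.75 pmol of sites. At a typical 15–80 Ci/mmol, 1 µCi supplies roughly 12–70 pmol of SAM, so the new DNA won't exhaust it. Complete methylation would give roughly 25,000–130,000 dpm. Unlabelled SAM in the extract, incomplete copying and purification losses will reduce that, but even a tenfold to twentyfold loss leaves a countable signal. A CpG-poor plasmid would give proportionally less.

Could other labelled material hide the difference? The extract also methylates protein and RNA, and most tritium stays in free small molecules. Carryover would have to rival the DNA signal to be troublesome, but proteinase K/SDS, RNase A and two different columns address those sources well. Whatever remains, along with methylation of sites M.SssI missed, should also appear without T-antigen, so we can subtract it.

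We should therefore see the highest counts with T-antigen and no factor, low counts without T-antigen, and the factor reaction about halfway between them. For illustration, if background is 300 cpm and the control is 4,300 cpm, we expect about 2,300 cpm with the factor. The absolute numbers depend on the extract, but after subtracting the matching no-T-antigen control, our factor-to-control ratio should be about 0.5.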